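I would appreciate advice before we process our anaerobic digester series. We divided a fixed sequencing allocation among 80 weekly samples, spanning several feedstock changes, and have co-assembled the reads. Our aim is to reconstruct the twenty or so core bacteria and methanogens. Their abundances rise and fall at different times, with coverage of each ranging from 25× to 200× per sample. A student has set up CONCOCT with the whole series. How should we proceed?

Run CONCOCT on all 80 weeks, just as your student has arranged. Dividing an allocation many ways becomes a concern when it leaves genomes at only 1–2× in each library. Short contigs then collect so few reads that random variation and the added pseudocount bend their log profiles away from the Gaussian clusters the program expects. Your core organisms never drop below 25×, so that gives you no reason to discard weeks or move to a count-based model. The feedstock changes should help tell the genomes apart.

Keep contigs longer than about 1 kb, map every week's reads back individually and build a table with one coverage column per week. Avoid summing the columns, since the differences over time are your most useful signal. After binning, estimate completeness and contamination from single-copy genes, and look for consistent taxonomy within each bin. Closely related strains may still end up together.

Reports on how sample number affects binning do not all agree. For reassurance, repeat the run with twenty well-spaced weeks and compare the quality of the core genomes.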